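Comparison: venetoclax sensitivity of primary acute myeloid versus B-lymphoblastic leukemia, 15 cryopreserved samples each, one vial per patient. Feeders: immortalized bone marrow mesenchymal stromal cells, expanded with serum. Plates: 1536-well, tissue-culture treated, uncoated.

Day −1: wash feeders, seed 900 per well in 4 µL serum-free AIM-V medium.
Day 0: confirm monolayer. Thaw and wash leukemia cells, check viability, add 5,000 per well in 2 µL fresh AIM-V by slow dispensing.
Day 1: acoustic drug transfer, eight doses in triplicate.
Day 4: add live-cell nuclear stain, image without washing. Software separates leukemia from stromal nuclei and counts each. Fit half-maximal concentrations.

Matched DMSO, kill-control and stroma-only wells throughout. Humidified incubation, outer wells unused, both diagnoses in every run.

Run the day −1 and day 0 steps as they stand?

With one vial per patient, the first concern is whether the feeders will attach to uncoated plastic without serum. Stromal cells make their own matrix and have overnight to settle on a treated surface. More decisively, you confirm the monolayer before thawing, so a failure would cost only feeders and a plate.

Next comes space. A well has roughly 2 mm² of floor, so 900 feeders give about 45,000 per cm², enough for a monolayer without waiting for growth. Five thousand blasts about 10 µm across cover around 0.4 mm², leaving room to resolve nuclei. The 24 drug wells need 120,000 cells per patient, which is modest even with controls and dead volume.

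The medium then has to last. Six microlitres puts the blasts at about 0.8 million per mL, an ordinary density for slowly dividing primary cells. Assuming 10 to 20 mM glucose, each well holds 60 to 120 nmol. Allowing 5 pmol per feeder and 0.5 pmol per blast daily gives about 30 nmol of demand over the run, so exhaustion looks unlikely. The monolayer has to last as well, and my space calculation assumed that it stays flat under the blasts. Your day 0 inspection and stroma-only wells both describe feeders on their own. Neither shows whether cells held to bare plastic without serum will tolerate a patient's sample. Should they pull away and gather the blasts into clumps, the nuclei become uncountable, with no second vial available.

No calculation would tell you how likely that is or how to prevent it. Limited experimental evidence suggests that adding leukemia cells in fresh medium sometimes opens holes within a day, however healthy the layer looked. Adding them in feeder-conditioned medium seems to make severe detachment rarer. The reason is unknown, and the size of the benefit is uncertain.

Keep your day −1 seeding, but replace the fresh AIM-V on day 0. Take extra stromal dishes at about 70% confluence, rinse with PBS and incubate in AIM-V for three days. Clear the medium by centrifugation and immediately suspend the washed blasts in it, so that your 2 µL addition supplies one third of the final volume. Look at wells containing blasts on days 1 and 4, and withhold potency estimates wherever the layer has badly clumped.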